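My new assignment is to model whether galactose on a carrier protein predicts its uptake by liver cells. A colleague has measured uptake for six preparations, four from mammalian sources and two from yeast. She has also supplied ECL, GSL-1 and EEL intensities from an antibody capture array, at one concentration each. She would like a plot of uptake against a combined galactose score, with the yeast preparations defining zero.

Each intensity records how much lectin stuck to a spot, which depends on both the amount captured and whatever that lectin recognizes. All three lectins can bind yeast protein showing only high-mannose glycans, and ECL and GSL-1 can rank it above galactosylated material. If yeast defines zero, real positives could score below zero and distort my slope. This behavior is not well established and other labs' findings vary, so I will check both yeast preparations against buffer-only spots.

I need fresh measurements before fitting. I will run dilutions, match capture by antibody probe, and stay in the rising range. Every preparation gets a mock digest, a β1-4-galactosidase digest for ECL, and an α-galactosidase plus α-N-acetylgalactosaminidase digest for GSL-1, with removal verified and capture rechecked.

For each lectin, I will require a signal above the mean plus three standard deviations of replicate digested wells, together with a drop on digestion. I will plot that drop against uptake, keeping the lectins separate. Microvirin will identify mannose-rich preparations, and EEL stays out of the model unless mass spectrometry supports galactose.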